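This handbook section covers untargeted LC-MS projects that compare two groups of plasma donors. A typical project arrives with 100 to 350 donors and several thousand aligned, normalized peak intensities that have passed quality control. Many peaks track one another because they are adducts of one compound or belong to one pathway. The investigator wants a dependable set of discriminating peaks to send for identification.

1. Prepare ten train/test splits of the donors, and record random forest test AUC using all peaks. This is the reference for judging later losses.

2. Train 20 forests within each training set, giving each a fresh seed and held-out validation subset. A single forest distributes credit among related peaks partly by chance.

3. Take the mean of the 20 normalized Gini vectors (`feature_importances_`). This choice matters most. Consensus requires a peak to pass every time, and SHAP's generally less repeatable selections can shrink the consensus to nothing while classification stays just as good.

4. Order the means from largest to smallest and draw a line between the first and last. Retain peaks ranked above the point lying farthest below it. A fixed count is unsuitable because the appropriate size may be ten or a thousand.

5. Retrain on retained peaks for a maximum of five rounds, archiving all lists and median AUCs so that you can go back. Expect the largest cut first and little change after round two.

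6. Tabulate, by round, the peaks found in every split, in eight or more, and in any. These tiers expose near misses.

7. Look first at the round with the highest median AUC, and review preceding rounds if few peaks remain. Clearly distinct groups can be classified from very few peaks, so AUC will not register the loss of other informative compounds.

8. Confirm that the consensus reaches a plateau as splits are added and that test AUC stays near the reference. Do not trust a weak classifier's list.

9. Test the peaks in independent donors. Selection inflates validation AUC, picking a round flatters test AUC, and reproducibility alone does not prove biological relevance.

Laboratories disagree on how general Gini's advantage is, so compare selection frequencies on the same splits before changing metrics. Take particular care if categorical clinical variables are included, because Gini favors predictors with many distinct values.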